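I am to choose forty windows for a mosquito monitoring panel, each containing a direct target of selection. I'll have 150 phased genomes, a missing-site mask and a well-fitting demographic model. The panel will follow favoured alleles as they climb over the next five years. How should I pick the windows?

The standard worry is that bottlenecks mimic sweeps, but I can build the fitted history into a classifier's training.

Alleles that can still climb haven't fixed, though, and the usual training uses completed sweeps. A detector built around one form of something can overlook the others. Listeria screens do this, discarding true members of a clone because they lack one marker gene.

My overlooked form would be the partial hard sweep. I'd have guessed it would be called soft, but it can mostly come out as linked, even when centred, probably because it resembles a completed sweep's flank. I'd discard the very windows I need.

So I'll train nine classes: the usual hard, soft, two linked and neutral, plus partial hard, partial soft and their linked counterparts. I'll run 2,000 simulations each, stopping partial sweeps at frequencies of 0.20 to 0.99. That should recover most partial hard sweeps at little cost elsewhere. Since labs report mixed results, I'll compare five and nine classes on held-out simulations before choosing windows.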